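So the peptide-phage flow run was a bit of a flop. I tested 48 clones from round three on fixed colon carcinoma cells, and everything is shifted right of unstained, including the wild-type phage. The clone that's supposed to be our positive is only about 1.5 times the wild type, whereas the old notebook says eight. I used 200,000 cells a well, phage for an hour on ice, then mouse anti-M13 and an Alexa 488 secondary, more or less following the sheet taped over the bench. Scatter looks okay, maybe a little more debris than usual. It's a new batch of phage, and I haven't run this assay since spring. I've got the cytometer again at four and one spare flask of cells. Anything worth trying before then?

Yes, run a small control plate and leave the 48 clones for another day. My first suspect is too much phage, or aggregates, in the new batch, since high background would squash your ratio. Next come antibody background from weak blocking or washing, then damaged cells, which the extra debris hints at. Unstained cells alone can't distinguish these.

1. Regate the existing files on intact singlets and compare medians with the old run, if the settings were comparable. A brighter wild type points to background, while a dimmer positive suggests lost binding. Check the notebook against the bench sheet too, especially the fixative and phage dose.

2. Spin the positive and wild-type stocks at about 15,000 g for ten minutes and keep the supernatants. There is no time to titre, but you can match purified preparations by absorbance at 269 nm minus that at 320 nm.

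3. Harvest the spare flask gently with EDTA, reseeding a little. Fix as the notebook says, or use 2% formaldehyde for 15 minutes, then quench with glycine and block in 3% BSA for 30 minutes.

4. Test both phages at the previous dose, 1:10 and 1:100, alongside the old batch if any survives. Include unstained cells, secondary alone and both antibodies without phage, plus a no-phage well with fourfold less of each antibody.

5. Wash three times after the phage, before adding anti-M13, and twice after each antibody. Allow about four hours overall, and use leftover fixed cells if time is short.

If the no-phage wells are clean and dilution improves the ratio, rescreen at that dose. If secondary alone is bright, dilute it further and block with 5% serum from its host species. If the shift needs anti-M13, titrate that instead.

Should background fall but the positive stay weak, sequence that stock and regrow it from a verified clone, because faster-growing insertless phage can take over during amplification.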